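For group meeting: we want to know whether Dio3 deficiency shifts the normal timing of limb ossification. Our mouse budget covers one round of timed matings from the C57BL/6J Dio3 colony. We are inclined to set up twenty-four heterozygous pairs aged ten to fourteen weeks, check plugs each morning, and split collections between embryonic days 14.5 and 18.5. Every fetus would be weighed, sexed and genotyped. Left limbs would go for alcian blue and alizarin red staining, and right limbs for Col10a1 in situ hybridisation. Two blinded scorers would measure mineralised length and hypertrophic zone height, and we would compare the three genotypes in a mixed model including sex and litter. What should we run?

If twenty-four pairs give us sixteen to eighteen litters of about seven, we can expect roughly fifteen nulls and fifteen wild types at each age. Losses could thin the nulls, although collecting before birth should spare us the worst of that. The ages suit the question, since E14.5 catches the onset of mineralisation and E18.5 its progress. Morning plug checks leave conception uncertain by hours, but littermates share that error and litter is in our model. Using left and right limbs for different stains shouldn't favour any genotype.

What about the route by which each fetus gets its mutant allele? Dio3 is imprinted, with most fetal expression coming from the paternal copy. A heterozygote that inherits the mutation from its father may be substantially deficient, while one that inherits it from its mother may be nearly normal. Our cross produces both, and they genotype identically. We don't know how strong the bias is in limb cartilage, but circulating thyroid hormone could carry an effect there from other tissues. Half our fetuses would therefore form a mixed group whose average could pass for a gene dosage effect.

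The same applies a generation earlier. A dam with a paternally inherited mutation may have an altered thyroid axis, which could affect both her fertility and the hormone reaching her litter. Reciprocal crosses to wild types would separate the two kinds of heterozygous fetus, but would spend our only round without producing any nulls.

Which of our fetuses, then, would show normal timing? Every wild type would have a carrier mother and probably deficient neighbours. Dio3 inactivates thyroid hormone in the uterus and placenta as well as the fetus, so the whole litter might be shifted. We can't say whether it is, or in which direction, but a shared shift would cancel out of every littermate comparison. We need some pregnancies without the mutation.

We'll divide the budget into fourteen heterozygous pairs and ten wild-type pairs from the same colony, matched for age and parity, mated concurrently and collected at both ages with the planned assays. Nulls against wild-type littermates will estimate the fetal genotype effect, and those littermates against offspring of wild-type parents will estimate the shared effect. The two wild-type groups stay separate, and heterozygotes are reported as a mixture of parental origins. We'll analyse each age separately, with the dam as the replicate between crosses. With so few litters, a small shared shift could remain unresolved.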